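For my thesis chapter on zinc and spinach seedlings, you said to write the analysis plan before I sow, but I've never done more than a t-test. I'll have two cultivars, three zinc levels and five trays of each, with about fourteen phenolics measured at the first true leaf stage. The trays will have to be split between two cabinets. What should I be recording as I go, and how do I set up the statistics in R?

Use a two-way ANOVA with cabinet as a block. The tray is your replicate, so pool seedlings within it if they develop together, giving 30 samples.

1. Split each cultivar and zinc combination three trays to two between cabinets, alternating which gets three, and randomise positions.
2. Keep one spreadsheet row per sample, with tray ID, cultivar, zinc, cabinet, position, sowing, emergence and harvest dates, seedling count, fresh and dry weights, extraction batch and each phenolic. Log cabinet conditions, randomise extraction and injection order, and flag undetected peaks rather than entering zero.
3. Name one primary outcome now, such as summed phenolics, and write down your rules for excluding trays.
4. Load the data with `d <- read.csv("trays.csv")` and set `d$zinc <- factor(d$zinc)`, likewise for cabinet and cultivar. Fit `m <- lm(log(total) ~ cabinet + cultivar * zinc, data = d)`.
5. Check `plot(m)` for fanning or outliers, then run `car::Anova(m)`. The interaction asks whether the cultivars respond differently.
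6. With the emmeans package loaded and your control as the first level, `emmeans(m, trt.vs.ctrl ~ zinc | cultivar, type = "response")` gives fold changes. Use `confint()` on that for intervals.
7. Repeat for each phenolic, correcting each effect's fourteen p-values with `p.adjust(p, "BH")`.

If a tray's seedlings reach first true leaf a week or so apart, sample early and late cohorts separately, since their phenolics may differ and zinc could shift the mix. Check whether they differ in your spinach with `lme4::lmer(log(total) ~ cabinet + cultivar * zinc * cohort + (1 | tray), data = d)`, repeating for each phenolic because totals can hide opposite shifts, and compare zinc levels within cohorts.

Run the script on dummy numbers before sowing, while design mistakes are still free to fix.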